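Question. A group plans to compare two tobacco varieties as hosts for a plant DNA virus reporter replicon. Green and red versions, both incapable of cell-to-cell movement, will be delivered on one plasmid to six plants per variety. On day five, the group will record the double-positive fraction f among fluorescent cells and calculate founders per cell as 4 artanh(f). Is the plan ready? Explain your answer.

Model answer. One might fear that replicons entering from neighbouring cells would create extra doubles, but neither version can move. More important is that a single summary figure is being interpreted through an untested premise. Whatever the premise leaves out gets attributed to the quantity being estimated. Scoring a rodent's satiety as waiting time per gram eaten, for example, sets baseline waiting and leftover food to zero. Their effects are then assigned to the latest meal, flattering small ones.

Here the premise is that each colour provides half the founders, and the shortage of doubles caused by imbalance gets attributed to low founder number. An f of 0.30 yields 1.2 by the formula, whereas the truth is 2.0 if the minority share is 20%. Two varieties with identical founder numbers could seem different merely because their skews differ.

The plan therefore needs revising. Linking replicons balances their delivery without balancing their founding, and f by itself gives only a lower bound. The group should count green-only (G), red-only (R) and double (B) cells in each plant. It should estimate λg = ln(1 + B/R) and λr = ln(1 + B/G), giving the total λ = λg + λr and the green share λg/λ. Varieties should then be compared on λ, with shares free to differ and intervals obtained by resampling whole plants.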